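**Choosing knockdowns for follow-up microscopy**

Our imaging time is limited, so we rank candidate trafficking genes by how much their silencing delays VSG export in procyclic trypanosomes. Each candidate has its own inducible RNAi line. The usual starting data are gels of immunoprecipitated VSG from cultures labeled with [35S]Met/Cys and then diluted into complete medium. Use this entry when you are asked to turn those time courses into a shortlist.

A ranking is only as good as its half-times. Some such lines continue making labeled protein for up to 30 minutes after dilution, which mimics slow export. If the excess differs among cultures, it can reorder your shortlist. Steps 1 to 4 matter most.

1. Pilot each line, induced and uninduced, with and without cycloheximide. Collect at 0, 5, 10, 20 and 30 minutes. The problem is known from only a few related lines, so yours may be free of it.
2. Label 10⁸ cells/mL for about 15 minutes, add nine volumes of warm medium, mix, and chill the zero sample immediately. Premix any drug into that medium so that it acts from the outset. Try 10–100 µg/mL final to find the least that works.
3. Precipitate VSG from cells and supernatant, since surface protein is cut loose. Add the two signals. Steady growth reveals ongoing labeling, while shrinkage suggests degradation or lost material.
4. Omit the drug where the untreated total is flat. Where it grows, redo the time course with cycloheximide in both induced and uninduced cultures. Do not just trim old curves or scale them to their maximum, because export began before the peak.
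5. Run three biological replicates for roughly four hours. Confirm that full-length VSG never rises and that the fragment appears as it fades, which shows that the chase worked.
6. Fit F(t) = exp(−kt) to the full-length fraction and calculate ln(2)/k with a confidence interval. Half-times exceeding the chase are too uncertain to order finely.
7. Rank by the ratio of induced to uninduced half-time. Before comparing treated lines with untreated ones, check late decay with and without drug, because halting translation may disturb traffic.
8. Describe hits as delaying overall export, since this assay combines ER exit, delivery to the surface and cleavage.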